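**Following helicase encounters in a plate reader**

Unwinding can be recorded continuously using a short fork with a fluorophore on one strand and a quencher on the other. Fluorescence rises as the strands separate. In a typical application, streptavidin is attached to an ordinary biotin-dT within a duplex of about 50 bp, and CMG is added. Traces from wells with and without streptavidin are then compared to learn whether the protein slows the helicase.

A fork that never acquires a helicase stays as dark as one bearing a stalled helicase. Because a prebound protein can apparently hinder loading, sometimes halving the signal, pipette in three stages: load CMG with ATPγS, bind the obstacle, and inject ATP with free biotin. Include wells with the first two stages reversed to see whether your fork is susceptible.

Use traptavidin or a PEG4 spacer, since streptavidin detaches from ordinary biotin-dT in duplexes while persisting on single strands. Verify retention by gel shift after incubating the duplex with biotin alone.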